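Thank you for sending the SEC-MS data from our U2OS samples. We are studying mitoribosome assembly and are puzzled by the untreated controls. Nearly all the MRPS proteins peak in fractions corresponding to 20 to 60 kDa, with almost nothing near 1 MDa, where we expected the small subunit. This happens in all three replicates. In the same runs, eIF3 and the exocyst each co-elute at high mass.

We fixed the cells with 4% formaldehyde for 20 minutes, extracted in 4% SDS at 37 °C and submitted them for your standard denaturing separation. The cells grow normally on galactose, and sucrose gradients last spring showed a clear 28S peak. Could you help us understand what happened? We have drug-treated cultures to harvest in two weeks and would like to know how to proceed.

Most likely, the small subunit was assembled in your cells but was not crosslinked enough to survive SDS, which releases any protein that is not covalently attached. Formaldehyde can fail to hold the 28S subunit and matrix-facing Complex I together even with heavier fixation than yours. Most free MRPS proteins would run at about 20 to 60 kDa, while your galactose growth and earlier 28S peak argue against a real assembly defect. Intact eIF3 and exocyst show that fixation and separation worked for cytosolic complexes, but do not establish that crosslinking was effective in the mitochondrial matrix.

A less likely possibility is that crosslinked mitoribosomes were lost during clarification or filtration, leaving only free subunits. To distinguish these, first look at Complex I, the MRPL proteins, HSP60 and pyruvate dehydrogenase in the existing data. If they also run as monomers, poor matrix crosslinking is likely. Then blot equivalent amounts of whole lysate, cleared extract and pellet for two MRPS proteins, after heating to reverse the crosslinks. Substantial signal in the pellet would call for more sonication or lighter fixation.

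For the drug experiment, we recommend unfixed cells and your sucrose gradients, followed by MS of the fractions. That separation already works for you, and incomplete crosslinking could otherwise mimic or conceal an assembly defect. Isolate mitochondria, lyse in about 1% Triton X-100 with 100 mM KCl, 20 mM magnesium chloride, and RNase and protease inhibitors, and run 10 to 30% gradients without EDTA. Around 16 to 20 fractions should distinguish free proteins, 28S, 39S and 55S. Following 12S rRNA as well will help you recognise true intermediates.

Please try one untreated culture this week. If you need crosslinking to retain transient assembly factors, also test 0.5 to 1 mM DSP on isolated mitochondria in amine-free buffer, omitting reducing agents. This may not work either, so confirm that MRPS proteins shift upwards on a nonreducing gel before relying on it. We would not simply increase the formaldehyde, as that is unlikely to preserve the subunit and may reduce extraction.

If the pilot is unfinished at harvest, snap-freeze unfixed mitochondrial pellets from treated and vehicle cultures and store them at minus 80 °C for gradients later.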